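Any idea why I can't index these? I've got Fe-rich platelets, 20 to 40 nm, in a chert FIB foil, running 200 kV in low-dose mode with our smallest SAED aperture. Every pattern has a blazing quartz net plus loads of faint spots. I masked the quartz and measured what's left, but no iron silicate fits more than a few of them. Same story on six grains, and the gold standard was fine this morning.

Most likely your faint spots include double diffraction. Strong quartz beams diffract again in the platelet, creating extra spots that masking leaves behind. Low-dose mode preserves the problem: at 200 kV quartz usually amorphizes faster than greenalite or siderite, so let the beam erase its reflections.

This is irreversible, so record textures and any Fe valence first, and test an expendable platelet, since yours may not survive. Illuminate the whole selected area at ordinary imaging intensity, condensing gradually if needed but never to a focused probe. Stop when the quartz net becomes a diffuse halo near 4 Å. At the same tilt, true platelet spots stay put, while new ones suggest decomposition.

For the identification, choose an edge-on platelet and measure its basal spacing. About 7.2 Å suggests greenalite or a relative, 9.6 Å minnesotaite, and 12 Å stilpnomelane. Confirm greenalite by its roughly 23 Å superlattice. Use enough camera length to separate spots 0.43 nm⁻¹ apart, and calibrate on fresh quartz. Leave EDS until last, because a focused probe damages iron sheet silicates quickly.

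If they still won't index, there are two other causes to consider:

- Several platelets may be contributing. Take dark-field images from a few faint spots, and index together only those that light up the same grain. Or isolate one with a nearly parallel 5 to 10 nm nanobeam, about 1 mrad convergence or less.
- The platelets may not be silicates. Try hematite (3.68, 2.70 and 2.52 Å), then magnetite and goethite, since Si in any EDS spectrum could come from the host.

If the platelets fade as fast as the quartz, use low-dose nanobeam in the thinnest area, tilted 5 to 10° off the quartz zone. Failing that, take low-dose lattice images and run FFTs on the platelet alone, or have the foil thinned to about 50 nm with a 2 to 5 kV finish.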